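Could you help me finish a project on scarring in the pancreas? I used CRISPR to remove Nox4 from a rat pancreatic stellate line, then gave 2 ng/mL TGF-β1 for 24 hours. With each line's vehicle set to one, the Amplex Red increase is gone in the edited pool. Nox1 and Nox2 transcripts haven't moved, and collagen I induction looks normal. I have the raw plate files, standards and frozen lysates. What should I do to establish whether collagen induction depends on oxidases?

Setting each vehicle to one is customary, but it erases baseline differences. Your pool could be making extra peroxide constantly through NOX1, which can stay unchanged in expression as p22phox increases. Laboratories disagree on this, so test it in your rat line.

1. Use your standards to compare all four groups as H₂O₂ per milligram of protein per hour. Elevated, unresponsive output suggests another source.
2. Probe the lysates for p22phox, NOXO1, NOXA1 and RAC1.
3. Transiently knock down Nox1 in the pool. Implicate it only if peroxide and collagen induction both drop.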